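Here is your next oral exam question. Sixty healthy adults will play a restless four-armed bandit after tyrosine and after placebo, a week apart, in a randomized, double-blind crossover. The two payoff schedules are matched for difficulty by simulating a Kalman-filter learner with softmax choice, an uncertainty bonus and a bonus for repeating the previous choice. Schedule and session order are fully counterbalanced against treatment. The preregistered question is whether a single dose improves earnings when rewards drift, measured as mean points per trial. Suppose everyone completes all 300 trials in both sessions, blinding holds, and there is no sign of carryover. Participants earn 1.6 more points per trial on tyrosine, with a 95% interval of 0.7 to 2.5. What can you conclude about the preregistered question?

The question is whether one dose raises mean points per trial, and that is exactly what was measured. Each of the sixty people serves as their own control, and with everyone finishing, selective dropout cannot have shaped the difference.

The schedule matching deserves a moment, because it rests on a simulated learner. Schedules that are equally hard for a Kalman filter with those bonuses need not be equally hard for people. Had tyrosine always been paired with one schedule, that could have produced a false benefit. But schedule is fully counterbalanced against treatment, so an easier schedule helps tyrosine and placebo equally often. Imperfect matching could add noise without favoring either.

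Practice could raise earnings in the second session, but counterbalancing order deals with that in the same way. A lingering dose is implausible after a week, since tyrosine clears over hours, and there is no sign of carryover. Expectation is also a poor explanation when blinding has held.

One might object that earnings cannot distinguish faster learning from better exploration, less random choice or steadier attention. That would matter for a claim about mechanism, including one about dopamine, but the preregistered claim makes none. Points are counted directly, so the result does not depend on the model describing how people really choose. Luck in the payoffs contributes to the variation in participants' paired differences, which the interval from the usual crossover analysis already reflects.

I would therefore answer yes: a single dose of tyrosine improved average earnings in these healthy adults on this task with drifting rewards. The best estimate is 1.6 points per trial, or about 480 points over a session, and the data are compatible with gains of 0.7 to 2.5 per trial. Chance remains possible, as in any single experiment, but the interval lies comfortably above zero and the design supports a causal reading. I am quite confident about the direction and less certain of the exact size.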